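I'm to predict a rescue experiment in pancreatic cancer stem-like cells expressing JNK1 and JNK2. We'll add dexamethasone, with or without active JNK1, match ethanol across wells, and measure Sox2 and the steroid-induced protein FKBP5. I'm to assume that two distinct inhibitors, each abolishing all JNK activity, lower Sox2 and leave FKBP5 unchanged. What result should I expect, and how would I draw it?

Solvent effects would be most people's first concern, but every well gets the same ethanol.

We are restoring one kinase after suppressing several, which can mislead when an output belongs to a relative that stays off. That is probably why active JNK1 fails to save survivin, which mainly follows JNK2. But this explanation requires the output to respond to losing the family's activity. The inhibitors silence JNK2 along with JNK1, and FKBP5 doesn't move, so loss of JNK2 can't account for its rise.

I expect active JNK1 to preserve Sox2, while FKBP5 rises with dexamethasone regardless, as suits a direct glucocorticoid receptor target. I'll run the experiment as written. If it comes out that way, I'll draw Sox2 below JNK and give FKBP5 its own arrow from the receptor.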